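Conditions strong enough to drive one reaction often drive another, leaving molecular forms that were never in the sample. My reading on fluorine-18 tracers gives an example: heating protected amino acid esters to label them can partly invert their handedness, probably owing to base carried over from the fluoride cartridge.

Linking two amino esters through a sulfamide can go similarly astray. Long heating with excess base turns pure ingredients into mixed diastereomers, probably by removing and replacing protons at their stereocentres. Both mixtures originate in the preparation.

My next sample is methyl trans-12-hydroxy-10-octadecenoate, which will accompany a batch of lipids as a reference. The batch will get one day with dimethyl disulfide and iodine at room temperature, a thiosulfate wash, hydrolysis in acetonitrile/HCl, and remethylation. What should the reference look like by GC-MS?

My derivative must also endure conditions meant for a different part of the molecule, so it may emerge as several things. Acid takes the place of base, and the hydroxy-bearing carbon beside the newly added sulfurs is my sensitive centre. I could wrongly blame an impure reference. Here, though, positional information is at stake, so a chiral analysis would not help.

The free alcohol first gives roughly 60% normal bis(methylthio) adduct. Hydrolysis destroys it, leaving about 60% allylic thioethers, plus some dienes and tris(methylthio) compounds. Acetylating first would also give mainly the thioether pair, with tris products minor even after four days.

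I will therefore expect mass 342, with m/z 171 and 257 marking the C10–C12 unit. To place the oxygen, I will hydrogenate a separate portion over Adams' catalyst before any hydrolysis.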